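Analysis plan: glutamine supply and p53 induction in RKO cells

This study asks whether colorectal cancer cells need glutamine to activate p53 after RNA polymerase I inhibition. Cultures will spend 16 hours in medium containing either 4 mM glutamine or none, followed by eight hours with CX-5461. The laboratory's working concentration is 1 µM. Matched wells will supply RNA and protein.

Dose selection will precede any mechanistic interpretation, because glutamine withdrawal can leave pre-rRNA and p53 unresponsive to 1 µM despite ongoing uL5/uL18 synthesis. Each medium will receive vehicle, 1, 3 and 10 µM. The highest concentration may recover both responses, but this needs confirming in our cells.

We will express p53 protein and 5′ external transcribed spacer RT-qPCR signal as treated divided by same-medium vehicle. The lowest concentration that reduces pre-rRNA and increases p53 will be carried forward. Two unchanged readouts will indicate suspected underdosing. Only pre-rRNA depletion without p53 induction will prompt downstream investigation.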